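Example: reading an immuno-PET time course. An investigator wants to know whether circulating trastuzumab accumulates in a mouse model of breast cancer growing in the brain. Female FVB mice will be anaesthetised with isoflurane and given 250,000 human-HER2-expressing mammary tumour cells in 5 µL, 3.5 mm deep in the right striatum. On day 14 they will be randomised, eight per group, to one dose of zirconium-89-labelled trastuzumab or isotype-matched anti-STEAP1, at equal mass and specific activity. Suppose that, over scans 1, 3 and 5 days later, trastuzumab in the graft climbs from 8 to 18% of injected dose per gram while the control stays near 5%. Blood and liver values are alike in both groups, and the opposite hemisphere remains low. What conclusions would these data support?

Your comparison depends on both antibodies having the same access to the graft. The needle track could leave a leaky barrier, and the untouched opposite hemisphere would not control for that. However, both groups have the same surgery and are randomised afterwards, so leakage should admit both IgGs similarly. Two weeks also allows much of the acute injury to heal. For leakage alone to explain 18% against 5%, the trastuzumab group would need several times the permeability or nonspecific retention, which is implausible with matched isotype, dose and blood levels. Any binding of anti-STEAP1 in the graft would make the comparison conservative.

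One thing that does not fully cancel is retention of the label. Zirconium-89 stays inside cells after a bound antibody is internalised and degraded, whereas unbound antibody can wash out. Some of the late signal may therefore represent trastuzumab that has already been broken down. That affects estimates of intact drug concentration, but it still records HER2-dependent delivery. Free zirconium is an unlikely explanation, since it goes mainly to bone and should affect both groups similarly.

You can conclude that circulating trastuzumab reaches these brain grafts and accumulates in a HER2-dependent manner, reaching about 3.6 times the control by day 5. The control's 5% approximates the contribution from blood pool and nonspecific entry, leaving roughly 13 percentage points attributable to targeting. This applies to an implanted tumour with its own permeable vessels, and does not establish passage across an intact blood-brain barrier or therapeutic benefit.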